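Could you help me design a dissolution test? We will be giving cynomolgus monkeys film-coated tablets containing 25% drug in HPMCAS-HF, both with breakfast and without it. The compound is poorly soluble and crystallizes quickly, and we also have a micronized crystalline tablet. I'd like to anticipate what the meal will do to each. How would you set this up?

Be careful about the point where two quite different formulations get assigned the same off-the-shelf condition. Materials have their own tolerances, and a default can sit comfortably inside one's limits while lying at the edge of another's. People who make artificial membranes find that a silicone-containing oil works for pure lipid but can leave a lipid-polymer blend leaking, so the oil decides which looks better.

Your default would be FeSSIF-V2 at pH 5.8, near the edge of where HF works. A fed monkey's intestine is reportedly at about 5–6, and at 5.0–5.5 release can plunge. The polymer barely dissolves, which probably gives the drug time to crystallize within it. Testing at 5.8 alone could therefore promise exposure that you won't get.

Prepare that medium at pH 5.0, 5.5, 5.8 and 6.0, otherwise unchanged, with FaSSIF for the fasted comparison. Measure crystalline solubility in each, and load at least double that. Run both tablets in triplicate for five hours at 75 rpm, then check the solids by diffraction. If the dispersion gets no higher than crystalline solubility at 5.0–5.5 while the control is unaffected by pH, report that food may reduce exposure and make the peak much later. Crystals in the residue strengthen that warning, though they can't tell you its size.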